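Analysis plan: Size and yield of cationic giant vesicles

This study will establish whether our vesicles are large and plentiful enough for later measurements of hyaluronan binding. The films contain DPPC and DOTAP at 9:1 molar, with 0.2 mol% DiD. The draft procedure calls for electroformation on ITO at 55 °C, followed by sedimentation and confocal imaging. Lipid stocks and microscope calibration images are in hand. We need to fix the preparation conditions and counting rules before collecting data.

The main lipid is DPPC, a bilayer former that melts near 41 °C, and the film contains no DOPE. This settles the choice of temperature.

Swelling near 3 °C is called for when DOPE/DOTAP carries roughly 5 mol% aromatic dye. In that family, the dye promotes nonlamellar structures from about room temperature upward, which probably prevents layers from separating. Our films also contain DOTAP and a carbocyanine, but their host lipid remains lamellar and their label is dilute. Chilling would put the DPPC-rich membrane in the gel state and hinder growth. We will therefore follow the standard rule and work above chain melting.

1. We will spread a thin film on clean ITO and dry it under vacuum, keeping the lipid load constant so that preparations are comparable.
2. We will fill the chamber with prewarmed 150 mM sucrose and seal it to limit evaporation.
3. We will apply our normal AC program at 55 °C. A probe on the chamber will confirm that the film stays well above its melting range.
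4. We will let the vesicles return slowly to room temperature, using the same schedule each time because cooling rate affects gel domains and shape.
5. We will transfer a fixed volume into osmotically matched glucose over glass coated to limit adhesion, and allow 30 minutes for settling.
6. We will image preselected positions and count sedimented vesicles that appear unilamellar. Multivesicular objects will be tallied separately. Faceted outlines will be accepted, since DPPC-rich membranes solidify on cooling.
7. We will report vesicles per unit area, median diameter and interquartile range, treating each independent preparation as one replicate.

If yield is poor, we will check heating, film thickness and electrical contact, then adjust the field. The draft temperature of 55 °C stands, and no cold condition is needed.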